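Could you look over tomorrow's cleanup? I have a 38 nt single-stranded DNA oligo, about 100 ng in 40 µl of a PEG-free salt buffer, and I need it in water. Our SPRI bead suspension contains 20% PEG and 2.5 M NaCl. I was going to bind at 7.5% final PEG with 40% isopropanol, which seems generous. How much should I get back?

You would keep only about a tenth. Binding falls steeply with length, and an oligo this short needs roughly 48% isopropanol just for half recovery. Use 51%, which should return around four-fifths.

To hold PEG at 7.5%, make the total volume 40/(0.625 − 0.51), or 348 µl. Beads supply 37.5% of that, so add 130 µl of suspension and 177 µl of pure isopropanol. Pipette carefully, since falling three points short can nearly halve your yield. Bead formulations vary, so first try spare oligo at 48%, 51% and 54%, comparing input and eluate by fluorometry.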